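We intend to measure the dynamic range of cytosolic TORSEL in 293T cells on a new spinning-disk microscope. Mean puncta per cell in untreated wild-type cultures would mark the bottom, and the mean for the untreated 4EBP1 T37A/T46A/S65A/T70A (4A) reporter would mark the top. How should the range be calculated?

Puncta arise when tagged 4EBP1 binds tagged eIF4E. Call the resting count B and the fully on count M, giving a range of M − B. Torin1 still raises 4A by some amount D, so untreated 4A is at most M − D. Using it therefore shortens the range by at least D.

Replacing all 4EBP1 serines and threonines with alanine gives constitutive puncta and eliminates that rise. Because laboratories report differing results, compare both mutants with wild type, with and without Torin1, in your cultures. Take M from the fully replaced reporter.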